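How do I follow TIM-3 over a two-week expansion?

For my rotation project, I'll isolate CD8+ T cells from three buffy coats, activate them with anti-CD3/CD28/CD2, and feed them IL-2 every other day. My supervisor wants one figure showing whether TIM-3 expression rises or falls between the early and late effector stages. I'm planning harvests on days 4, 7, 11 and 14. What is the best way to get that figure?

Most people would stain live cells and plot fluorescence against time. That curve will slope downward, and it would lead you to say that expression declines. Over the same period, though, 18S-normalized mRNA and actin-normalized total protein rise markedly. The stain misses more TIM-3 in late effectors because more of it is intracellular, although that need not account for the entire disagreement.

Take two aliquots per donor at each harvest. Give one 5 µL of PE-conjugated F38-2E2 per test for 30 minutes on ice, and record forward scatter to follow cell size. Use the other for a D5D5R immunoblot with equal cell numbers in each lane. Calculate total TIM-3 per cell as well as per β-actin.

Use the per-cell value to judge the stain. If it holds or climbs as the stain fades, flow isn't following total expression, and confocal imaging is the way to look for the internal pool. If both fall, flow has the direction right. An increase that appears only after dividing by actin comes from that division.

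Give your supervisor a figure with two panels, one for surface and one for total.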